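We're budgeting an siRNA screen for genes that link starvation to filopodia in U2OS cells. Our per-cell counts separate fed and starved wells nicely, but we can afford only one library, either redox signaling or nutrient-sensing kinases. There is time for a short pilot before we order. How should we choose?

Most people would try an antioxidant and drop the redox library if counts stayed high. However, 20 µM propyl gallate boosts this response, probably by dismutating superoxide into extracellular H₂O₂, the real trigger. You could discard the right library.

Pilot 60 µg/mL catalase in starved wells, alone and with gallate, alongside gallate-only and ethanol controls. Treat fed wells with 0.2 mM H₂O₂ for two hours. Favor redox genes if catalase inhibits and peroxide induces, particularly if catalase also removes gallate's boost. Existing evidence is narrow, so replicate before ordering. Ineffective catalase would not exclude intracellular ROS.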